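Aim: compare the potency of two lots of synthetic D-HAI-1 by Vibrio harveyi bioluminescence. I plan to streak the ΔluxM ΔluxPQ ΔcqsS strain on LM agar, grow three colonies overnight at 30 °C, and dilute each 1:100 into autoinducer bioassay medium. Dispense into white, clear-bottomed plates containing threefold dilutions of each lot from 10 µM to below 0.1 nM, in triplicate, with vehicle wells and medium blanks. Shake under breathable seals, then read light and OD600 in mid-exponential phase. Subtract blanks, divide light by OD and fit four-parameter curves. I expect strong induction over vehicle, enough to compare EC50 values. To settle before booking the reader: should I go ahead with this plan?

The comparison depends on the added HAI-1 being the only signal that meaningfully changes light output. Deleting luxM removes endogenous HAI-1 while leaving its receptor, LuxN, intact. The cells still make AI-2 and CAI-1, but without LuxPQ and CqsS they cannot sense them through those pathways. Those deletions also remove two kinases that could otherwise hold luminescence down when LuxN is saturated, so strong induction is a reasonable expectation.

Carryover from the overnight culture could matter at a 1:100 dilution, because a bright inoculum brings both autoinducer and existing luciferase. Here, unoccupied LuxN should keep LuxO phosphorylated and the cells dim even at high density, so I see no need for washing or greater dilution.

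The compound itself could be lost through opening of the lactone ring, which accelerates with warmth and alkalinity. Some loss is plausible over a few hours at 30 °C in near-neutral medium, but it should affect both lots proportionally, shifting absolute EC50 values more than their ratio. HAI-1 is small and polar, so losses to plastic or through the seal should be minor. Any material already hydrolysed in one lot is part of the potency difference you want to measure.

At the readout, luciferase needs oxygen, which shaking under breathable seals should supply in mid-exponential phase. White walls limit light spill, clear bottoms permit OD readings, and dividing by OD handles modest growth differences. With an EC50 roughly in the nanomolar to tens of nanomolar range, your five orders of magnitude should capture both plateaus, and threefold steps should adequately define the transition.

I am fairly confident that none of these risks would materially distort the comparison between lots. Book the reader and go ahead as planned.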